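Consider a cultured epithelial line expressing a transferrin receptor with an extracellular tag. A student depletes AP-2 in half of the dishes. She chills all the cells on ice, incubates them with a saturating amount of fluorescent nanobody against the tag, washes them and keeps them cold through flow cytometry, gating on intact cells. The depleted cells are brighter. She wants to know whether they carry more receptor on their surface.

The standard approach reads brightness as surface abundance, which can fail when label has had time to enter cells. In an animal that secretes nanobody continuously, internalized receptor may supply most of the light, so blocking uptake can cause dimming.

Here, however, the cells stayed cold from labeling to measurement. Endocytosis was halted, no labeled internal pool formed, and the standard reading holds. Subtract the median fluorescence of identically stained untagged cells from each sample, then divide depleted by control. A ratio reproducibly above one indicates more surface receptor.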